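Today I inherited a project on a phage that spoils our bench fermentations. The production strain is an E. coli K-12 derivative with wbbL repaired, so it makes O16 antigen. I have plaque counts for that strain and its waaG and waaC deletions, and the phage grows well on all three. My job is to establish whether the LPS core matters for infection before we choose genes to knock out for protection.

Most people would start deleting porins. However, both truncations also lost O-antigen, possibly uncovering a receptor that is hidden on our production cells. I will first delete waaB to remove the branch galactose, then check that the silver-stained ladder remains normal in this background. I will compare its titre with the parent's and measure adsorption throughout the panel, even where plaques form, as 1 − (supernatant titre / cell-free control titre). If the smooth mutant resists and complementation restores infection, that sugar is required. Otherwise, the main chain remains an open question.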